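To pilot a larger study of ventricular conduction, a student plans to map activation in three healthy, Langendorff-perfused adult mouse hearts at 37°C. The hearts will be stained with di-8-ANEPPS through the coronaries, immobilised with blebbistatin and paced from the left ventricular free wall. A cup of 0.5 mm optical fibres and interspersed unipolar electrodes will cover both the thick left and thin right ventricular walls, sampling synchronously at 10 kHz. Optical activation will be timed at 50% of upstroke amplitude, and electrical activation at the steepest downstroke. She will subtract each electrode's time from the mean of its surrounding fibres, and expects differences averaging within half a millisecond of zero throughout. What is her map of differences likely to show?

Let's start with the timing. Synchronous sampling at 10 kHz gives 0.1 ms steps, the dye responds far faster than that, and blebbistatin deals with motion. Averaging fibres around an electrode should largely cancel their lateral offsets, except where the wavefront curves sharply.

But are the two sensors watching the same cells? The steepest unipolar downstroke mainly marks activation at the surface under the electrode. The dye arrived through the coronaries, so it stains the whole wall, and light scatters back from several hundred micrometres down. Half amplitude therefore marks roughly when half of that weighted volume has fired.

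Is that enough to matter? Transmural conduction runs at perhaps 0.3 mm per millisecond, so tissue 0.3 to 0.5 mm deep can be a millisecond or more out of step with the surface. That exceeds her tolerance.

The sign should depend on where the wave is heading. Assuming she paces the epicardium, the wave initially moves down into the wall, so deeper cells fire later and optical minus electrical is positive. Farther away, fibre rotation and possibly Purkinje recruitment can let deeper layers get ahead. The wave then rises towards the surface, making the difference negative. All of that assumes the light stays within one wall, and I should check whether it does on the right. There the muscle is only a few tenths of a millimetre thick, so a fibre can probably see through to the septum, which the coronaries have also stained. With a cavity between them, the two needn't fire together. Half amplitude would then be measured on a mixture, while the electrode keeps reporting the surface.

That makes the right side suspect, but argument takes me no further. The sign and scale have to come from what has been found experimentally. Under left ventricular pacing, many right-sided upstrokes start fast and finish with a slow shoulder, plausibly septal, which makes them read about 2 ms late. Support for that number is slender, so it is only a guide. Over the thick left wall, the depth effect usually proves minor.

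So her expectation should hold over most of the left ventricle and fail over much of the right, where optical minus electrical will be clearly positive. I'd have her mark which traces have a shoulder and summarise the differences by shape within each ventricle, since a whole-heart average would dilute the bias.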